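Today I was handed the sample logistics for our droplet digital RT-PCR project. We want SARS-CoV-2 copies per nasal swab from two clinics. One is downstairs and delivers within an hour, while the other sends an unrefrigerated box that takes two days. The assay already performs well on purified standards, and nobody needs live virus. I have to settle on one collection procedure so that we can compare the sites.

Droplets can only count RNA that survives the trip. If I begin digestion at my bench, nasal RNases will have had two extra days with the distant samples, and I could mistake that for a difference between patients.

So the proteinase K has to be there before the swab. My instinct says that a weak enzyme solution will die without buffer, but this one tolerates plain water for a fortnight or so. I will dispense 1 mL per tube at 0.4 mg/mL in nuclease-free water and mark the expiry.

That also means I can leave the caps on for both half-hour incubations, first at 37°C and next at 75°C. I will do these within three days and purify afterwards, keeping full precautions until our inactivation is validated.

I cannot promise better sensitivity, and the stability evidence is thin. I will hold high and near-limit virus spikes in old and new tubes for zero, one and three days at our worst shipping temperature, comparing copies with a stabilizer reference. I must include nasal fluid, because clean spikes could hide degradation. Paired patient swabs come last.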